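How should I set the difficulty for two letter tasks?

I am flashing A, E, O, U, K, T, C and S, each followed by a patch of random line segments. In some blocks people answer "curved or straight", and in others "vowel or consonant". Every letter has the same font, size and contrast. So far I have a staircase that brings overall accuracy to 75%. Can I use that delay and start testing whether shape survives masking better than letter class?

Best answer: First measure and equalise how detectable each letter is. Your staircase averages over letters, and line segments might hide straight letters better than curved ones. People could then answer "straight" whenever they see nothing. That raises shape accuracy but does nothing for the vowel task, which splits those letters evenly.

1. Run a present/absent pilot with your mask and half the trials blank. Interleave all eight letters at target-to-mask onset intervals from chance to ceiling. Jitter the mask so that overlap gives no reliable cue.
2. For each person, letter and interval, compute d′ = z(hit rate) − z(false-alarm rate), using the shared blanks. Bootstrap confidence intervals.
3. Compare letters at middling intervals, since floor and ceiling conceal differences. Check whether the weak letters share an answer in either task.
4. Alter individual contrasts or stroke widths, change the mask, or swap letters, and retest. The remaining gain is (c − 0.5)(b − a)/2, where a and b are the chances of seeing each category and c is how often unseen trials get the first answer. A visibility gap of 0.2 can yield five percentage points. Make the gain small beside your expected effect.
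5. Pick common intervals that keep both tasks off floor and ceiling. Keep each letter's settings fixed across tasks.
6. Keep a detection block in the main experiment and inspect errors by letter.
7. For each person, fit s = 1 − exp(−(interval/α)^β), with one α per letter shared across tasks and a common β. Predicted accuracy is s + (1 − s)g, where g is that task's probability of guessing the letter's correct answer. Give blanks their own curve for seeing absence. Compare this by AICc with a model having one α per task. If the letter model wins, your gap need not reflect different processing.

The evidence is thin and matching is untested, so use that detection block to check it. Matching also does not equate the features each task needs, and U-shaped masking requires another curve.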